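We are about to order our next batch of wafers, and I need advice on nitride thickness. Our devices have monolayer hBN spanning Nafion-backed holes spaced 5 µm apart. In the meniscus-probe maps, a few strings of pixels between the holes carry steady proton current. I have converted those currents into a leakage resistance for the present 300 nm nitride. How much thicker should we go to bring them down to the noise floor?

Hold the order until you know that the current passes through the nitride. Protons can cross hBN and run beneath a wrinkle to a hole, probably in water, and thicker nitride would leave that path open.

Map a coated device by AFM, including holes beyond the scanned area, and overlay your currents. This pathway is only thinly documented, so check every string. Remove those that follow ridges to holes from the leakage calculation and report them as likely transport. Investigate any others for damage. If the remaining support already reads at the noise floor, keep your present thickness.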